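How dead is a dead protein? I've been reading about fly neurons whose transmitter release is blocked by an introduced enzyme. The inactivated enzyme used for comparison can slightly reshape their branches too, perhaps through leftover activity. Any reference that drifts towards the experimental result will hide some of it.

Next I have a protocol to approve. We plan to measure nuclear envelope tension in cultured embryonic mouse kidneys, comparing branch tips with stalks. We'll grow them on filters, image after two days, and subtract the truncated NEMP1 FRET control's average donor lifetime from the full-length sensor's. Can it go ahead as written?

Our truncated NEMP1 is another protein presumed dead, and if its lifetime drifts upward, as under tension, we'd underestimate load or infer compression. These controls ordinarily read shorter than their sensors, yet this one reads longer in limb buds. The reason needn't be leftover activity, and for kidney I can only suspect the same ordering.

I'll send it back with additions. Before subtracting, we must compare means, confirm matching localisation, and see whether the control holds steady from tip to stalk. Donor-only should read longest, Rho-kinase inhibition should shorten the sensor's lifetime, and stretch should lengthen it. We'll estimate the fast component, probably autofluorescence, across each field instead of averaging it in, then compare tips with stalks within the intact sensor.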